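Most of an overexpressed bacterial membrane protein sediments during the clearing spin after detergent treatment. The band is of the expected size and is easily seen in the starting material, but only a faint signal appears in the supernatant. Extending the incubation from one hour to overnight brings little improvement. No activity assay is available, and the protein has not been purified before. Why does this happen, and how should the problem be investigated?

Most likely the protein is misfolded and aggregated before the detergent is added. Overexpression can overwhelm membrane insertion, and the resulting inclusion bodies sediment with membranes while still giving a band of the correct size. The failure of overnight incubation argues against slow extraction.

First, lyse thoroughly and spin at 10,000 × g for 15 minutes, then collect membranes at 100,000 × g for an hour. Blot equivalent amounts of each fraction. Avoid boiling helical membrane proteins, which can aggregate in SDS.

- Signal mainly in the first pellet suggests inclusion bodies. Express at 18 to 20 °C with less inducer, or use C43(DE3) or Lemo21(DE3).
- Signal in the membranes suggests an unsuitable detergent or too little of it. Compare 1% DDM, LMNG, LDAO and Fos-choline-12 at 3 to 5 mg/mL total protein in 300 mM NaCl. Extraction only by Fos-choline-12 hints at misfolding.
- An outer membrane protein may be retained by lipopolysaccharide or peptidoglycan. Add lysozyme and EDTA, and extract at room temperature.

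Without an activity assay, judge quality by a symmetrical size exclusion peak away from the void. A C-terminal GFP fusion helps screen inner membrane proteins with a cytoplasmic C terminus, while a shift between boiled and unboiled samples indicates a folded barrel.

If nothing improves, barrels can often be refolded from urea, whereas helical proteins usually warrant another construct or homologue.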